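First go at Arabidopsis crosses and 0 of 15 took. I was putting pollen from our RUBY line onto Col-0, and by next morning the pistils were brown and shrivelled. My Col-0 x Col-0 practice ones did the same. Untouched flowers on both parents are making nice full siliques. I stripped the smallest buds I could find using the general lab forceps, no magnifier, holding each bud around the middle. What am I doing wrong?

You're most likely injuring the pistils while emasculating. Overnight browning means crushing or drying, since an intact, unpollinated pistil stays green for days. Your Col-0 practice crosses and full siliques also clear RUBY and parental fertility. I'd change these things, most important first:

1. Stop holding the bud around the middle, because that squeezes the ovary. Steady the stem below it, or tape it gently to a support, and rest your wrists on the bench.
2. Use a dissecting microscope or head magnifier and fine No. 5 forceps. Keep your own pair, as bent tips tear tissue.
3. Choose the largest two or three closed buds on a strong inflorescence, with white petal barely showing. The smallest are fragile and not yet receptive. Remove the other buds, open flowers and siliques from that stem.
4. Part the sepals at the tip and remove all six anthers without gripping the pistil. Leave sepals and petals where you can for protection, and reject any bud already shedding pollen.
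5. Keep the plants watered and out of draughts. In a dry room, cover the inflorescence loosely with cling film for a day.
6. Pollinate the next day, or once the stigma looks fuzzy. Pinch a freshly opened RUBY flower at its base to spread the anthers, then dab until you can see pollen on the stigma. Label the stem with thread.

Before another full round, emasculate five buds and leave them overnight. If they stay green, your handling is fixed. Browning at a pinch point means you're still bruising them, while uniform withering suggests drying or a damaged stalk. Leave two survivors unpollinated to check for accidental selfing.

Successful crosses lengthen within about three days. Collect the siliques as they yellow, at two to three weeks, and dry them in a tube before they shatter. Keep Col-0 as the mother, because red F1 seedlings then prove the cross worked. Expect about half to be red if the father is hemizygous at one locus.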